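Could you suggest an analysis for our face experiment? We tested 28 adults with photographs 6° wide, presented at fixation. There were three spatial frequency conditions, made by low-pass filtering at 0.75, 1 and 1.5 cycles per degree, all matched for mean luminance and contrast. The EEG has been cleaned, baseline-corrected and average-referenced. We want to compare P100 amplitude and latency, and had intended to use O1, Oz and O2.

Go ahead with O1, Oz and O2. Those sites become doubtful when a design includes small, central high-pass faces, which can turn all three negative in the P100 window, probably through an early response to fine detail. Evidence on that differs between labs, but in such a design you would plan on PO7 and PO8 and verify polarity condition by condition, since a collapsed average can disguise it. Your images are all low-pass, with cutoffs no higher than 1.5 cycles per degree. The fine detail is gone, so the standard analysis applies.

1. Average the accepted trials for each participant and condition, and check that trial counts are similar, since noisier averages tend to give larger peaks.
2. View the three grand averages at your electrodes, with scalp maps around 100 ms. This is routine quality control, and it lets you confirm the expected positive peak in each.
3. Fix a single search window. A range of 60 to 140 ms is a sensible start, provided it leaves a margin around every condition's peak. Do not tailor it to a predicted order.
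4. In each participant's condition average, locate the highest local maximum at each electrode, and save its voltage and time.
5. Review the selections. Flag waveforms with no clear peak, and make sure each selection falls before the N170, the negative peak at P7 and P8 between 130 and 200 ms. If selections gather at a boundary, enlarge the window for all three conditions and repeat the extraction.
6. Average the values over the three electrodes, and run separate repeated-measures ANOVAs on amplitude and latency with cutoff as the factor, correcting for nonsphericity where needed. If lateralization interests you, keep O1 and O2 separate and add hemisphere.
7. Report the sites, window, missing peaks and condition differences with confidence intervals, alongside the waveforms.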